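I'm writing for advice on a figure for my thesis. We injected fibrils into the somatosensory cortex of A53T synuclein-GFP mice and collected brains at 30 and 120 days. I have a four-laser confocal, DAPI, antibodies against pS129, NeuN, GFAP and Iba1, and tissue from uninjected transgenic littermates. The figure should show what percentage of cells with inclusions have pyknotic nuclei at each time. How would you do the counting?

A quick count of pS129-confirmed inclusions would understate pyknosis, because the handful that fail to stain are disproportionately in dying cells.

Let GFP decide which cells enter your figure. With pS129 concealed, circle compact or flame-like bodies brighter and larger than your littermates' normal signal. Find and grade each nucleus, and reveal pS129 last. For every mouse, plot pyknotic circled cells over all circled cells, subdivided by staining and cell identity. At 120 days, expect mostly astrocytes, which can survive with inclusions for months, whereas neurons last roughly a week.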